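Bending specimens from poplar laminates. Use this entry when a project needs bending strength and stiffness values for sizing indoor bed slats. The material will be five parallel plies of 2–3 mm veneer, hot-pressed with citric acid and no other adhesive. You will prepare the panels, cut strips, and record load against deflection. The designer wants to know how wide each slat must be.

1. Spray one face of four sheets with about 134 g/m² of 50% solution, and mark it. A treated face bonds well to bare wood. Coating both mating faces equally causes severe delamination, though this rests on a brief observation.
2. Keep to that single coat. Whether placement or total acid causes the failure is unknown, so neither split coats nor a heavier one can be assumed safe.
3. Dry at 60 °C for 6 hours. Stack the marked faces upward under the bare fifth sheet, which gives every joint one coat.
4. Press at 180 °C, using 1.5 MPa for 5 minutes, 3.0 MPa for 10, 1.5 MPa for 2.5 and 0.5 MPa for 2.5. This schedule works for such plies.
5. Check trial panels for delamination and dry shear before bending anything. Loose plies slide over one another, making the material seem weak and flexible. If they separate, look first for a flipped sheet.
6. Size the slats only from panels with sound joints and at least 1 N/mm² in dry shear.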